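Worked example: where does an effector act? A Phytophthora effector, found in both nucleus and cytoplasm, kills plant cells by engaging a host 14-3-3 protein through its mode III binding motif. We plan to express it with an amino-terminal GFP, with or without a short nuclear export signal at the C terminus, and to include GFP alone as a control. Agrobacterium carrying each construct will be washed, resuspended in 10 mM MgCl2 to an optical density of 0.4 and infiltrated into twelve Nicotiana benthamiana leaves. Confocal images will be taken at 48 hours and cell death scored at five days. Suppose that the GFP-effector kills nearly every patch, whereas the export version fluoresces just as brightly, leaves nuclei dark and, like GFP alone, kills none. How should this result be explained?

A mode III motif lies at the extreme C terminus of a protein. The 14-3-3 groove binds its phosphorylated serine or threonine together with the last residue or two and the free terminal carboxylate. Appending an export signal removes that carboxylate from the motif and extends the chain, so it is expected to weaken or abolish the interaction needed for killing.

The export construct therefore changes both location and binding. Bright fluorescence shows that protein accumulates, and dark nuclei show that export works, but neither shows that the effector can still engage its target. The loss of killing is most simply explained by a blocked motif, and would be expected even if the effector normally acts in the cytoplasm.

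To test location, move the export signal to the amino terminus, keep the native C terminus, and include a matched construct with an inactive signal. Confirm 14-3-3 binding by co-immunoprecipitation. A nuclear requirement is supported if the exported version still binds but fails to kill, while its matched control kills.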